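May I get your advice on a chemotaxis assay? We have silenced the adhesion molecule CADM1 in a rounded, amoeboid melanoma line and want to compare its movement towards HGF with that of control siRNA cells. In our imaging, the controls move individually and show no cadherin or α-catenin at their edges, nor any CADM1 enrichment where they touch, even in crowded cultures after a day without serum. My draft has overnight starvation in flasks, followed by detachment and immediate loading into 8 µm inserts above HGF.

Your draft suits these cells. With an adhesion molecule, I first ask whether harvesting removes a restraint that the controls would otherwise have. In a line that builds junctions, it can: the separated controls run through the pores like depleted cells, and the difference disappears. Those lines should be packed onto the membrane and starved there before they encounter attractant.

Your controls, however, remain unjoined even when crowded and deprived of serum for a day. A settling period would have no junctions to restore, and the behaviour you are measuring is the chemotaxis of individual cells.

Starve both flasks for the same time, detach the cells gently and confirm knockdown in a portion of the harvest. Add equal numbers of live cells in serum-free medium, with HGF already in the lower wells. Give each group additional wells without HGF to show background movement. Fix everything together, trying about 6 hours first if the line is fast, and count the undersides. Report the silenced count divided by the control count for each independent transfection.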